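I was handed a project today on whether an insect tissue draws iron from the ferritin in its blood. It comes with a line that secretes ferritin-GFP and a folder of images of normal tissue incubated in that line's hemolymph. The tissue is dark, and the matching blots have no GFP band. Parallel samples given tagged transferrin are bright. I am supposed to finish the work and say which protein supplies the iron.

Images like these arise from counting tags, however much iron travels with each. Dividing tags per carrier by iron atoms per carrier, I get about one for transferrin and perhaps a thousandth for ferritin. My dark tissue could be receiving plenty of iron. Alternatively, GFP may keep tagged cages off their receptor. Neither explanation is established, but I cannot call this a negative.

I need tissue that visibly benefits when iron arrives, so it must be iron-starved with working vesicle traffic. In a fly prothoracic gland, AGBE knockdown provides that, with red heme-precursor fluorescence and high Alas transcript as starvation markers.

I will culture such tissue with untagged hemolymph for a day or two and look for both markers to drop below medium-only values. To credit ferritin, I need hemolymph from iron-fed donors to work, even after validated transferrin knockdown, while hemolymph from chelator-fed donors and free iron fall short. Then I will check that purified loaded ferritin outperforms empty and denatured preparations.

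Even so, my report must call the evidence indirect, since another carrier could contribute and healthy tissue may behave differently.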